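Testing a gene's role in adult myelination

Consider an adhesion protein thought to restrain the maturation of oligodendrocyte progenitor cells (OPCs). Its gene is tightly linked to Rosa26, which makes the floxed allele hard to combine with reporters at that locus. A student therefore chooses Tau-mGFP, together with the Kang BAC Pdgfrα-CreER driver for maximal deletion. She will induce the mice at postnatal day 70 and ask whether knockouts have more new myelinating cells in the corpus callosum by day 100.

A specialist would notice the pairing of Kang with Tau-mGFP. Although faithful with Rosa26-YFP, this driver can produce apparently indiscriminate GFP here, a week or a month after even one tamoxifen dose. The student should trace with the weaker Rivers Pdgfrα-CreERT2 driver, expecting a subset of OPCs and their progeny to fluoresce. As the evidence is slim, a pilot should establish that cells are distinguishable. Deletion in roughly half of OPCs may conceal a phenotype, so she should also count EdU-positive, CC1-positive oligodendrocytes in EdU-treated Kang animals lacking Tau-mGFP.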